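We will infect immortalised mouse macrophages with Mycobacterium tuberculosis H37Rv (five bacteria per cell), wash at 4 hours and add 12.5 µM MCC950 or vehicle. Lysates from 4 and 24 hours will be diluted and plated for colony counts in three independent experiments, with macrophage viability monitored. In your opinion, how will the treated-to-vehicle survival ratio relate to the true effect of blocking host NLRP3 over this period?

Our colonies count culturable bacteria recovered from the well. Both arms are identical until the 4-hour wash, so uptake is matched, and we are measuring net growth and killing over the next twenty hours.

If NLRP3 made no difference, could we still get fewer colonies? MCC950 might act directly on the bacteria. However, H37Rv doubles only about once in that window, so halving the count would require nearly complete growth arrest or actual killing. We have no good reason to expect that from this fairly selective host inhibitor at 12.5 µM. Carryover onto plates is even less plausible after removing the medium and diluting the lysate. A broth culture with drug would check this cheaply.

Could cell death distort recovery? If vehicle-treated macrophages lyse more often, their bacteria could be discarded with the medium, making treatment appear to favour survival. Losing an extra 20% of infected cells would inflate the ratio by roughly 25%. At five bacteria per cell for only a day, we expect largely intact monolayers, and the viability measurements would expose a difference that large. If one appears, we should plate the supernatants too.

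We should therefore expect the treated-to-vehicle ratio, normalised to the 4-hour counts, to be a fair estimate of the effect of blocking NLRP3 from 4 to 24 hours, with no substantial built-in bias. A value near one would mean little effect, and 0.7 would mean about 30% fewer viable intracellular bacteria with NLRP3 blocked.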